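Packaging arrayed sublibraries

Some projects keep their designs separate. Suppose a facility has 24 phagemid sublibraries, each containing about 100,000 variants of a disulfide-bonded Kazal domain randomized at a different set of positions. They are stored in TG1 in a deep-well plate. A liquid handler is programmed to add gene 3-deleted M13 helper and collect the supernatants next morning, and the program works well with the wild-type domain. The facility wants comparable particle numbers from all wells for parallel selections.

Each well is itself a mixed library, so success with wild type does not validate the run. Superinfected pools can produce orders of magnitude fewer particles, conceivably because harmful variants travel between cells through F pili. Separate wells do nothing to prevent spread within a well.

Neither the cause nor its generality is settled. Test representative pools alone and mixed equally with wild-type cells. Good pool yields justify keeping the program, whereas mixtures far below half the wild-type yield reveal suppression.

Where yields collapse, remove the helper addition. Miniprep each helper-free TG1 pool and electroporate it into F-negative cells that already maintain the helper as a plasmid. Obtain 300,000 transformants per pool to preserve about 95% of evenly represented variants. Allow recovery, then grow overnight at 32°C, selecting for both plasmids. Use non-baffled flasks until yields in plates have been verified.

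Titer each supernatant on TG1 and set its input volume to desired copies per clone × 100,000 / titer. Recover selected particles in TG1 too, but return their purified DNA to the F-negative host for packaging.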